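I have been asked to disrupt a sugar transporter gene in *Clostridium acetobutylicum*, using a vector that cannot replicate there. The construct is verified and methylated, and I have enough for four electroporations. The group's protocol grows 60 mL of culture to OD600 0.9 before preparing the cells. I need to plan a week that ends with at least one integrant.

I should harvest at OD600 0.2–0.25, because integration is rare and denser cultures may give me no colonies. To make up the cell numbers, I will grow about 320 mL. I will wash twice in cold anaerobic sucrose-phosphate buffer, resuspend in 1.6 mL and add DMSO to 10%, which reportedly allows storage at −80°C. Efficiency may rise by orders of magnitude, though I should still expect only a dozen or so integrants. Not every lab sees this benefit, so I will first test old and new preparations with a replicating plasmid.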